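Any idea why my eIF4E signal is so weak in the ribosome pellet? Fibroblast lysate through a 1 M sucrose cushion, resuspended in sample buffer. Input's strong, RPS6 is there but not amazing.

Weak eIF4E is what I'd expect from that prep. It binds the cap and is linked to ribosomes indirectly, through mRNA and eIF4G/eIF3. Much of it is free or bound to 4E-BPs to begin with, and the associated pool tends to come off during a long spin through sucrose, especially at high salt. Your modest RPS6 suggests that poor ribosome recovery may be adding to this, either because 40S and 48S complexes pellet incompletely or because the glassy pellet isn't dissolving.

To tell these apart, blot equal cell equivalents of input, supernatant, cushion and pellet for both proteins. RPS6 remaining above the pellet means the spin is too short, while RPS6 missing from the overall tally points to a lost or undissolved pellet. If RPS6 pellets well and eIF4E stays on top, it was either unbound or fell off.

Next time, use subconfluent cells given fresh serum-containing medium a couple of hours earlier, since contact inhibition and starvation favor 4E-BP binding. Keep lysis buffer and cushion at about 100 mM KCl and 5 mM magnesium, with cycloheximide and RNase inhibitor. About an hour at 100,000 rpm in a TLA-100.3 at 4°C is a reasonable starting spin. Mark the tube's outer wall so you can find the pellet, and let it soften in a little buffer on ice for 20 to 30 minutes before pipetting thoroughly and adding sample buffer. For detection, load five to ten times more cell equivalents of pellet than input.

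If RPS6 improves but eIF4E doesn't, crosslink the cells with 0.1 to 0.2% formaldehyde for ten minutes on ice and quench with glycine before lysis. Include a Torin 1 control (250 nM for two hours), which should reduce genuine signal. And if your real question is whether eIF4F assembly changes, a cap-analog bead pulldown blotted for eIF4G and 4E-BP1 will answer it more easily.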